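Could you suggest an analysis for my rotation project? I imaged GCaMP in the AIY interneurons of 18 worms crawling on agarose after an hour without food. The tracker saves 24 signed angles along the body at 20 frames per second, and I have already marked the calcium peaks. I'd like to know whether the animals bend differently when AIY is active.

Split each posture before testing it. Stronger undulation tends to accompany weaker turning, so overall bending can look unchanged, and signed or phase analyses may show nothing either.

Obtain the top two principal components, e₁ and e₂, of your pooled wild-type angles. For each frame θ, calculate the wave u = (θ·e₁)e₁ + (θ·e₂)e₂. Average undulation, Σ|uᵢ|, and turning, Σ|θᵢ − uᵢ|, around your marked peaks while the worm is moving forward, starting with one to two seconds on either side. Opposing shifts mean that AIY activity accompanies a different kind of bending, though both curves could be flat.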